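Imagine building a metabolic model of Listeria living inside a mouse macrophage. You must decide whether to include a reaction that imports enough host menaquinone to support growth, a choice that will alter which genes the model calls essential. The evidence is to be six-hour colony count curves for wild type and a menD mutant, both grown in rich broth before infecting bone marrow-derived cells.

Let each bacterium arrive with Q units of menaquinone and need at least q to grow normally. Without synthesis or uptake, n doublings leave Q/2^n, so normal growth lasts for log2(Q/q) doublings. An eightfold excess, for illustration, would buy three. Within that window, models with and without import predict identical curves.

Such carryover is the likely, though unproven, reason for a known effect: menD mutants multiply normally for hours after rich broth and are impaired after menaquinone limitation.

To distinguish the models, lower Q. Grow both strains overnight in minimal medium with 25 ng/ml menaquinone, alongside broth and amply supplemented minimal cultures. Then vary the external supply by infecting at equal viable counts with and without 50 μg/ml menaquinone. Since the final count equals the number that entered times 2^n, and limited mutants enter slightly less well, calculate n = log2(final count / post-entry count).

If only the limited mutant lags and add-back rescues it, leave out growth-sustaining host import and keep synthesis as a requirement in the model.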